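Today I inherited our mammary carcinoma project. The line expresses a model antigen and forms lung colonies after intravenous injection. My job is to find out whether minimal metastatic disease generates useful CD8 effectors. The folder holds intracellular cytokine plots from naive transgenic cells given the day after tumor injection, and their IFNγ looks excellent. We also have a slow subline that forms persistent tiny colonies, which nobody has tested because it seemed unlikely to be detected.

Those plots describe mice that had barely begun to form colonies. Dying cells from the syringe could have supplied both antigen and the stimulus for dendritic cells, so I will keep that condition only as my positive control.

Lung melanoma is my reason for caution. There, small established deposits deliver enough antigen to tumor-free nodes, yet the responding cells seldom become IFNγ producers, whether or not the tumor progresses. That rests on limited evidence, and other labs do not all agree. I have to find out whether it applies to a carcinoma.

First, I will give dye-labeled naive cells one, seven or fourteen days after seeding, with uninjected animals for background. The one-week group matters most because it should represent minimal established disease. Every group gets the same time between transfer and sampling.

Second, I will include the neglected subline. If it really is stable and stays out of nodes, it lets me test priming without growth or invasion. The parent line might invade midway through my assay.

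Third, I need proof that nodes are clear when T cells go in and when they come out. I will run quantitative PCR for a tumor-restricted transcript relative to a housekeeping gene, set the cutoff with uninjected mice, and spike node suspensions with 1 to 1,000 carcinoma cells to learn my detection limit. Fluorescently tagged tumor will provide a second check.

Fourth, I will split each group. CD69 fades, so half are sampled at 24 hours. The rest are sampled at five days for dye dilution and intracellular IFNγ after five hours with peptide. Staining IL-4, IL-5, IL-9, IL-10 and IL-17 will cover alternative fates.

If IFNγ is low and CD69 is flat, I will suspect ignorance. If cells activate and divide without gaining cytokines, I will report incomplete differentiation, leaving its cause open. Only strong IFNγ against established colonies would support the folder's optimism.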